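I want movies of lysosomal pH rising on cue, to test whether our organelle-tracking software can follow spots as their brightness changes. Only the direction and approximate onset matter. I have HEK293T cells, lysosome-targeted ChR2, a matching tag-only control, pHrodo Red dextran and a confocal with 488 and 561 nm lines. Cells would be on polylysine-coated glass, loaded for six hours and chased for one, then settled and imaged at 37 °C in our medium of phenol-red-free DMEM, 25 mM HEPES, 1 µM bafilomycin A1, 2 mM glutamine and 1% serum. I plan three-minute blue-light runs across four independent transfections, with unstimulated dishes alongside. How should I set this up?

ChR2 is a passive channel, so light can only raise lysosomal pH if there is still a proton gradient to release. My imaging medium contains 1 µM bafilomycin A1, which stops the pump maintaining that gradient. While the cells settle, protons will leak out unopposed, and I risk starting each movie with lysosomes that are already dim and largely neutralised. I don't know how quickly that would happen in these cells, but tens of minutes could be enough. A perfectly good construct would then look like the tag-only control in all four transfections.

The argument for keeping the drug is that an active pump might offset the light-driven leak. Since direction is what I need, could the pump do more than offset it? ChR2 also passes other cations, so it might change the voltage that limits pumping. The net result cannot be predicted and had to be observed. In these cells, opening lysosomal ChR2 with the pump working tends to lower pH, while opening it under bafilomycin raises pH. The voltage explanation remains unproven, but the drug in my medium is what makes the intended movie possible.

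Rundown is still worth watching, and a one-minute 561 nm baseline will show whether the spots are bright enough and how fast they are drifting. I'll otherwise keep the medium, loading and four transfections unchanged, giving three minutes of 488 nm pulses between red frames taken every second or two. After subtracting background and dividing each spot by its baseline, I'll look for dimming that begins with stimulation and exceeds that in both the illuminated tag-only cells and the unstimulated dishes.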